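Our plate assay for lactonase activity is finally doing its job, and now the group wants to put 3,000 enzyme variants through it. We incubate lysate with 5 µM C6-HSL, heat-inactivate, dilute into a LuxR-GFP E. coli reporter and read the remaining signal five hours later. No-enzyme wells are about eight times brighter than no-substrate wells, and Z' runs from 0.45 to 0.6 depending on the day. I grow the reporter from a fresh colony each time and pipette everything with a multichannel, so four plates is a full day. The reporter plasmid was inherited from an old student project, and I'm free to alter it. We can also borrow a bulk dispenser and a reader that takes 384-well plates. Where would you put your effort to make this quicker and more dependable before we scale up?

I'd put the effort into frozen reporter aliquots and bulk dispensing, and leave the plasmid alone for now. An eightfold window is enough, and your variable Z' most likely reflects fresh cultures and pipetting.

- Make one reporter batch for the whole screen. Grow to an OD600 of about 0.5, concentrate tenfold in medium with 15% glycerol, and store single-use aliquots at -80 °C. Compare thawed and fresh cells once, starting around OD 0.05 to 0.1.
- Run a C6-HSL dilution series with that batch. Choose the sample dilution that puts no-enzyme wells near 80% of maximum, since a saturated reporter hides partial degradation. Read hourly too, as three hours may suffice.
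- Set the lysate amount or reaction time so the parent consumes about a third of the substrate if you want improved variants.
- Move to black 384-well plates, dispensing about 45 µL of reporter onto 5 µL of diluted reaction. With 64 control wells each, the library fits on ten plates. Sample transfer then becomes the bottleneck, so try to borrow a 96-channel pipettor.
- Buffer the reaction near pH 7 and keep heating brief and consistent, because AHL hydrolyses on its own when warm or alkaline.

Before committing, run plates of alternating high and low controls on three days, aiming for Z' consistently above 0.5. Edge patterns call for humidified, unstacked incubation, while stripes point to the dispenser or pipette. If 384 wells stay noisy, the dispenser and frozen cells will still speed up the roughly 38 plates needed in 96-well format.

Include parent, empty-vector lysate and no-substrate controls on every plate, and normalise within plates. Read OD as well, because poor reporter growth looks like excellent lactonase activity. Screen once, then retest the top few percent in triplicate from fresh cultures.

I'd only reclone if the reporter remains limiting. For slow signal development, swap an older GFP for sfGFP. For high background with luxR strongly expressed from a high-copy plasmid, try a much weaker ribosome binding site on luxR, such as B0033, since excess activator can turn on GFP without AHL. That may cost sensitivity, so repeat the dilution series.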